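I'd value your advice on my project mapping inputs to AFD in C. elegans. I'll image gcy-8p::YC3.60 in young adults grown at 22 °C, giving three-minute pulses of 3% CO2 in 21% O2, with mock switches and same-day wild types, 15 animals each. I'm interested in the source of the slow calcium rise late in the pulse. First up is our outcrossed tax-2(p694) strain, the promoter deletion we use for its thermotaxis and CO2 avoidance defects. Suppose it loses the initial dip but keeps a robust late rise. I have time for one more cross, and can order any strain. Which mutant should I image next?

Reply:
The tempting interpretation would be that the dip comes from AFD's own cGMP channels and the late rise from another neuron, which would send you to unc-13 or unc-31. That depends on how completely p694 removes the channel pathway, so I would examine that first.

The allele deletes upstream sequence and disrupts tax-2 function in a subset of neurons, including AFD, BAG and ASE. Others, such as AWC, ASJ and ASK, retain it and could still respond to CO2 and signal to AFD. Nor do the behavioral defects prove that AFD has no cGMP-gated current. TAX-2 is the beta subunit, and the alpha subunit, TAX-4, can form channels alone, at least in cultured cells. A weak remaining current might lose a fast dip yet support slow calcium accumulation. Outcrossing cleans up the background but changes none of this.

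Could the rise instead be an artifact? CO2 acidifies cytoplasm, but acid preferentially quenches the yellow acceptor in YC3.60, which should lower the ratio rather than raise it. AFD is extremely sensitive to temperature, but your mock switches should reveal thermal changes from switching, and holding oxygen at 21% removes an oxygen step. None of these deserves your last cross.

A release mutant is the serious alternative, but either one tests only part of the possible input. Persistence in unc-13 would leave peptides, gap junctions and intrinsic sensing open, while unc-31 has the corresponding gaps. Removing the alpha subunit tests both surviving cGMP routes together. Losing the rise would implicate those channels, in AFD or upstream, whereas keeping it would justify looking beyond them.

I would cross your reporter into the null allele tax-4(p678) and image it alongside p694 and wild type. I am fairly confident this is the most informative step, although it cannot identify the source cell alone. Because gcy-8 expression can fall in channel mutants, check that AFD is bright enough before interpreting a flat trace.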